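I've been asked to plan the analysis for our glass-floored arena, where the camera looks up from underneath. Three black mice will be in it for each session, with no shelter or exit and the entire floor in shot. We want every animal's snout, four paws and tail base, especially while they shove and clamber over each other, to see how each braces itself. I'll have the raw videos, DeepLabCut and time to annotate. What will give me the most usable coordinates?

These coordinates come from software that finds body parts in each image and then sorts them among animals. When look-alike mice press together, multi-animal DeepLabCut drops keypoints, so my gaps would fall during the shoving. More labeling seems to help little, though the evidence is thin and comes from a version that couldn't add missing points during refinement.

My group is fixed and always in shot, which suits a single-animal project trained on video with identities drawn in. Here is what I need to do.

1. I'll hand-label some clambering scenes and keep them out of all training.
2. I'll run multi-animal tracking with all six landmarks, since using only two risks failed track stitching. Its score will be correct points divided by all true points. Dividing by what it predicts would excuse every omitted paw. If it does well enough, I'll stop there.
3. If gaps dominate, I'll correct the identity swaps and draw two tracked points per mouse onto the footage, one color per animal.
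4. I'll create a single-animal EfficientNet_b0 project with eighteen body parts, named along the lines of `cyan_snout` and `orange_snout`.
5. I'll label according to the markers, estimating parts that another mouse covers, and both train and predict on marked footage.
6. I'll add about 200 frames each round until held-out accuracy stops climbing.
7. I'll score the reserved scenes again, keeping separate counts of misplaced points and wrong identities.

For small groups of black mice in version 2.2.3, this recovers more correct points, even on held-out clips. Misplacements sometimes go up, and identity errors don't always go down. I need to check our view from below, any newer version and later sessions for myself.

I'll move to the marked project if it gets more reserved points right and its stray paws are tolerable for measuring bracing. Otherwise I'll stay with multi-animal mode.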